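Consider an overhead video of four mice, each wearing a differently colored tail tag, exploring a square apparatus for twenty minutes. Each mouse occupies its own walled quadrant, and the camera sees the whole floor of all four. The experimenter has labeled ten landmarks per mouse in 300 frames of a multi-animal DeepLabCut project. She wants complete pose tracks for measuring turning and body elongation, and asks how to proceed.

The choice follows from how a landmark reaches the output. Multi-animal mode must detect it, assemble it into a body, and link that body to the right track. Hence:

P(correct) = d × a × t

Here d is the probability of accurate detection, a is that of correct assembly given detection, and t is that of correct linking given both.

When mice overlap, a point could belong to several bodies and a body to several tracks. Both a and t fall, and more labeling does little to raise them. For a fixed, distinguishable group, it then helps to use a single-animal project with a part for each individual and landmark, such as `red_nose`. That bypasses assembly and linking and predicts every point.

In this apparatus, however, each mouse has its own walled quadrant. Bodies never overlap and paths never cross, so a and t should already be near 1. The expression reduces to P(correct) ≈ d, leaving almost nothing to gain by bypassing those stages. She should continue with her multi-animal project:

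1. Confirm that all four mice are labeled in each frame, and that the frames cover turning, rearing and corners.
2. Train the network and analyze the videos.
3. Assemble the detections and stitch them into four tracks, naming each by its quadrant.
4. Hand-label some unseen frames and choose a distance tolerance fine enough for measuring elongation.
5. Count the predictions, C, that have the right mouse and landmark and lie within tolerance. With G hand-labeled points and N predictions, calculate C/G and C/N. Rely on C/G, since it also penalizes missing points.
6. If particular postures are poorly detected, label more examples of them and retrain until held-out accuracy levels off.
7. Flag sudden jumps and impossible lengths. Then calculate turning from changes in body-axis direction, and elongation from the distance between nose and tail base.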